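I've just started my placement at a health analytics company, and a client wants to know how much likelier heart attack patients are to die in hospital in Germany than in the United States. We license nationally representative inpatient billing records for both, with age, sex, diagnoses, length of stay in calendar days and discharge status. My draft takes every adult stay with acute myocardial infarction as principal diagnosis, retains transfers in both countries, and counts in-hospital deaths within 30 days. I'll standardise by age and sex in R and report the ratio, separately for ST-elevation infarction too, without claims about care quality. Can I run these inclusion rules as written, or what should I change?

A death rate depends on who gets into the records, so begin by following one patient through each system. Someone arrives with a massive infarction and dies in the emergency department an hour later. In the United States, a patient who dies before formal admission generally produces an outpatient claim and is missing from inpatient files. In Germany, the same patient is much more likely to be billed as an inpatient. Your identical rules could therefore count that death in only one country.

Could there be enough such patients to matter? Heart attack deaths cluster in the first hours, especially with ST elevation, and only a small minority of all patients die. A small group with very high mortality can therefore move the ratio appreciably, making Germany look worse. Standardising by age and sex cannot restore missing records, and avoiding claims about quality does not correct the number.

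You can, however, start counting from a point when both systems should have admitted the patient. Removing stays that begin and end on the same calendar day, whatever their outcome, does this approximately. It also discards real early deaths and misses those just after midnight, so it answers a narrower question.

Your other choices are defensible. Transfers can count one person twice, but dropping them would select patients differently in each country, and keeping them gives an honest rate per stay. Longer German stays leave more time to die in hospital, which is part of the outcome your client requested. Using the principal diagnosis is sensible too.

Change one rule: exclude same-day stays in both countries, checking how each file codes them. Label the overall and ST-elevation ratios as in-hospital mortality per stay among patients still hospitalised after the admission day, and show the excluded stays and deaths alongside. I am fairly confident that unequal capture of early deaths is a real risk, though these files cannot establish its size.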